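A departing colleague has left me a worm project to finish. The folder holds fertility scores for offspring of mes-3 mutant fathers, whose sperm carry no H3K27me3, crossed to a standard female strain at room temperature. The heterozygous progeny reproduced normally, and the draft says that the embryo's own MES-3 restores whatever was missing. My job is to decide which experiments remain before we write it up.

I cannot accept that explanation yet, because heterozygotes mostly turn out sterile when their mothers are mes-3/+; fem-2(ts). That combination is reportedly necessary, which makes the feminizing allele part of the assay's sensitivity. What the folder lacks is a positive control. I need those mothers, grown at 24 °C from the previous generation's L4 stage, then crossed to marked and unmarked males with all progeny developing at 15 °C. I will repeat the old design beside it, as the requirement has little comparative support. Until then, I can only claim fertility with that female strain at room temperature.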